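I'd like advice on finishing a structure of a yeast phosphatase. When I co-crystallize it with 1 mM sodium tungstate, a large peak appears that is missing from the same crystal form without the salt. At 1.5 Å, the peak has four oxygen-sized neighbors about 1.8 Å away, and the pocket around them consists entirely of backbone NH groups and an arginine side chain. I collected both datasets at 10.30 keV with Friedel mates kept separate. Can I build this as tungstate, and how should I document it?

Yes, you can build tungstate, and the data you have are enough to check it.

Dependence on an added salt can mislead when a weakly binding cation, such as manganese, appears among histidines and carboxylates. Zinc from reagents, labware or the protein generally binds those groups more tightly and may take much of the site. Such a site needs measurements across the edges of zinc and every other candidate.

Your pocket, however, is made of backbone NH groups and arginine. These donate hydrogen bonds to an anion and offer zinc nothing to coordinate, so there is no reason to collect at its edge. Follow the ordinary procedure.

1. Refine the protein with the pocket empty, and calculate a difference map to obtain an unbiased view of the ligand.
2. Calculate an anomalous difference map. Your energy lies above the tungsten L-III edge, near 10.21 keV, so expect a strong peak on the central atom.
3. Calculate the same map for the crystal grown without tungstate, using the same resolution limit, and confirm that the strong peak is absent.
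4. Place tungstate with standard restraints, and check that its oxygens make sensible hydrogen bonds, roughly 2.7 to 3.2 Å long, to the surrounding nitrogens.
5. Refine a single occupancy for the whole ion, together with its B-factors. Use scattering factors appropriate to 10.30 keV, because tungsten's effective scattering is reduced near its edge and ignoring this would bias the occupancy downward.
6. Inspect the residual map and compare the ion's B-factors with those of its neighbors. Small ripples are common around such a heavy atom, so avoid filling them with waters.
7. Deposit the ligand as tungstate. Report the concentration, X-ray energy and approximate occupancy, and show the omit and anomalous maps together.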